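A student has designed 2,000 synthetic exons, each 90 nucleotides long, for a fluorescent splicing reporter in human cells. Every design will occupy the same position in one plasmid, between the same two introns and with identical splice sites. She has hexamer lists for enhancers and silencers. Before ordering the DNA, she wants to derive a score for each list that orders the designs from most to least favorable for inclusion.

Most people would first calculate De, the fraction of exonic positions covered by a motif. To see whether that suffices, consider where differences in coverage come from.

A genomic candidate's coverage reflects both regional composition and whatever distinguishes it locally. When candidates come from different loci, De confuses the two. One then measures coverage in each candidate's flanking introns, Di, and uses S = (De − Di) / max(De, Di).

Here one plasmid supplies all the introns, so Di is a constant, c. For positive c, there are two cases:

1. When De is at most c, S = De/c − 1, which rises with De.
2. When De exceeds c, S = 1 − c/De, which also rises with De.

Thus S and De give identical orderings. If c is zero, S merely ties every design containing a motif.

Ordinary exonic coverage is therefore the right score. She should omit 3 nucleotides at each end, mark the motif-covered positions once each, and divide by 84. High enhancer coverage and low silencer coverage favor inclusion, which the reporter will then measure.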